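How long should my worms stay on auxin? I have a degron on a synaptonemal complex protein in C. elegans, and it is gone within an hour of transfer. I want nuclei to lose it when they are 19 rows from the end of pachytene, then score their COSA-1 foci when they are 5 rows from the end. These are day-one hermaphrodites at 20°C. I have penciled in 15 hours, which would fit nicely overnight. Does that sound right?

A nucleus reaches your scoring row by moving down the gonad at a pace that keeps dropping: about 1.2 rows per hour out of the transition zone, 0.79 in mid-pachytene, and 0.57 in late pachytene. The customary one row per hour is an average that hides this, and you need closer to 22 hours.

Counting back from where the rows narrow to two nuclei, mid-pachytene covers rows 20 to 12 and late pachytene covers the rest. Divide each leg by its own speed, then add your depletion lag:

Exposure = 7 ÷ 0.79 + 7 ÷ 0.57 + 1 ≈ 22 hours.

With your overnight plan, the scored nuclei would keep the protein until about row 13, so you would miss nearly all of mid-pachytene.

These speeds come from small samples without auxin, and losing your protein could itself alter progression. If possible, photoconvert three rows of Dendra2-tagged H2B in each region and measure how far the band's center moves in 10 hours on auxin. Otherwise, dissect at 19, 22 and 25 hours.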